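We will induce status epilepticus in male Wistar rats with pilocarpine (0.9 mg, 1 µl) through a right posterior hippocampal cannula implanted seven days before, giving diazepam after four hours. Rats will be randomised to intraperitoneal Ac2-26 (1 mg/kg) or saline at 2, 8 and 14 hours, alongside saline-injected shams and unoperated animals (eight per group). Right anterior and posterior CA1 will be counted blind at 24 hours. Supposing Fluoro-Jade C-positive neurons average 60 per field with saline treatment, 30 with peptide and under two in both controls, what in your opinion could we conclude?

The count begins with a CA1 neuron being injured, and the first question is whether the cannula could be responsible. Implantation does kill cells and provoke gliosis along its track. However, it would need to contribute tens of labelled cells per field to matter, and the shams, with the same implant and an injection, show fewer than two. Any sensitisation to seizures by surgery is shared by both randomised pilocarpine groups, so the cannula does not explain their difference.

The next step is the seizure itself. The first peptide dose comes two hours before diazepam, so Ac2-26 could reduce injury by weakening the seizures as well as by acting on the tissue response. Halving the damage this way would probably require an appreciable change in seizure burden. That is not the expected main action of an inflammation-resolving peptide given after two hours of established status, and it would still be a treatment effect. Seizure records, ideally EEG, would distinguish the routes.

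An injured neuron can then recover, degenerate and stain, degenerate later, or be cleared before fixation. Faster clearance is conceivable with an annexin A1 mimetic, but removing half the degenerating pyramidal cells within 24 hours is implausible, since they normally remain stainable for days. Later death is a more realistic limit, because CA1 loss continues beyond the first day and those cells are absent from this count.

Provided the difference holds with the rat as the unit of analysis, the supported conclusion is that Ac2-26, started during status epilepticus, roughly halves neuronal degeneration in the sampled right CA1 at 24 hours. This is good evidence of early, partial neuroprotection, with injury still well above control levels. Lasting survival would require later neuron counts, and the result does not by itself establish an anti-inflammatory mechanism or prevention of epilepsy.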